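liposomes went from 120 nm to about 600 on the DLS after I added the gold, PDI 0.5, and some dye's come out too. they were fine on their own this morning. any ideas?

Most likely the gold is bridging vesicles into clumps. At PDI 0.5, don't take 600 nm literally. I'd check these in order:

1. Put gold alone in your buffer. If it turns purple or its size jumps, it's aggregating in the salt, so use a stabler coating or swap salt for osmotically matched sucrose.
2. If that's fine, try tenfold less gold with the vesicles. Much less clumping fits bridging, so work at lower ratios.
3. Add the same volume of gold-free supernatant to vesicles. Leakage points to free surfactant or osmotic shock, so wash the gold and match the osmolality.
4. If it's citrate gold with phosphocholine vesicles in saline, compare leakage in matched sucrose. Release can need gold and salt together, which a salt-only blank won't reveal.

Compare Triton readings with and without gold, as quenching can hide release. If you need to distinguish clumping from fusion, use cryo-TEM.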